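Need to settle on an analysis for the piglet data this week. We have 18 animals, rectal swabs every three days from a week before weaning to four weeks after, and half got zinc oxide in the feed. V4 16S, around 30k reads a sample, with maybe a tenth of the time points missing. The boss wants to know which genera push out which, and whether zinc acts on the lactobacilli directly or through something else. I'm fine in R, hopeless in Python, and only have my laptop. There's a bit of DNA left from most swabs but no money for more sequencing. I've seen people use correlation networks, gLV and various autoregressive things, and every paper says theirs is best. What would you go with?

I'd fit a small, ridge-penalised gLV in glmnet, backed by a mixed model for the zinc effect. Correlation networks won't give you direction.

If affordable, run total 16S qPCR on the leftover DNA, since one genus blooming can look like another being pushed out. Swabs collect variable amounts, though, so treat those totals as a rough check and use log-ratios this week. Any big load swing at weaning is likely to distort the fitted growth rates more than the relative interactions and zinc effects you need, so leave the intercepts uninterpreted.

- Keep eight to ten common genera, pool the rest, and take centred log-ratios with a 0.5 pseudocount. Check whether your taxonomy splits the old Lactobacillus.
- Model lactobacilli in mgcv with zinc, a time smooth per treatment and a piglet random effect. If zinc was fed by pen, pen is your replicate.
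- Regress each genus's log-ratio change per day on starting proportions, zinc and weaning. Skip intervals with missing endpoints.
- Choose the penalty by leaving out whole piglets, and compare against a model without between-genus terms.
- Bootstrap piglets 500 times, shortlisting interactions that keep their sign in at least 90%.

If zinc's effect on lactobacilli shrinks once another genus is included, and that genus shifts first, you have a candidate indirect route. A remaining effect could still act through the host, so tell your boss these are hypotheses for co-culture and zinc tolerance tests. If interactions don't improve prediction, report the mixed model alone.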